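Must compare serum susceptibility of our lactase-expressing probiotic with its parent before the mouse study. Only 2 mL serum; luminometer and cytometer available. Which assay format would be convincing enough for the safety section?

Use a miniaturised time-kill assay with colony counts. Reviewers expect viable counts, and 2 mL is plenty.

1. Grow three independent cultures of each strain as you will for dosing, with lactase expressed. For E. coli or a relative, grow a parallel set to the same phase in M9 with 0.4% glucose (or LB if your dosing medium is already minimal). Some strains killed after rich broth multiply in serum after minimal medium, which may better reflect cells in the gut. Wash and resuspend in buffer containing calcium and magnesium.
2. Mix 25 µL of cells (about 50,000 CFU) with 25 µL of serum in a sealed 96-well plate at 37 °C.
3. Run each culture once in active serum and once in serum heated at 56 °C for 30 minutes, or in duplicate if using only one medium. Include a sensitive K-12 strain, grown the same ways, to prove the complement works.
4. Remove 5 µL at 0, 1 and 3 hours, dilute serially in cold PBS and spot onto nonselective agar.
5. For each medium, report the difference in log survival between strains with its confidence interval, against a margin set beforehand, such as 0.5 log. A nonsignificant difference alone does not show equivalence. Judge safety on the highest survival, without capping it at 100%.

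This uses 900 µL, leaving enough for a pilot and some repeats. If the pilot kills both strains below detection, add earlier samples or use less serum.

The cytometer is useful for explaining a difference, through C3b or C5b-9 staining. Luminescence is better for screening many conditions, but ATP can misrepresent viability, so confirm by plating.

Split the serum into single-use aliquots at -80 °C, and use human serum if you have the choice, since mouse serum kills E. coli poorly.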